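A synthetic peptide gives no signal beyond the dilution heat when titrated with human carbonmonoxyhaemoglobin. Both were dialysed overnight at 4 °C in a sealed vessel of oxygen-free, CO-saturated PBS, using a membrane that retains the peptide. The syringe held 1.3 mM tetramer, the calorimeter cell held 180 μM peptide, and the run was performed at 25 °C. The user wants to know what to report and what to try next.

Reporting "does not bind" would overstate the result, because the instrument detects only heat. Blaming the overnight dialysis would also be a mistake. That concern applies to millimolar oxyhaemoglobin kept without reductant, where autoxidation probably generates superoxide and peroxide that harm binding surfaces. Here the haem carried CO and the buffer lacked oxygen, so that chemistry had no source. Repeating the dialysis with β-mercaptoethanol is unnecessary.

Handle this as an ordinary negative. Verify the peptide concentration after dialysis, and subtract a full titration of haemoglobin into dialysate, which accounts for tetramers separating into dimers. Run a known binder to confirm that the setup detects an interaction. Next, repeat the peptide experiment and its blank about ten degrees warmer or cooler, in case the binding enthalpy is close to zero at 25 °C. Finish with NMR or a pull-down, since weak binding can hide beneath the dilution background.

If the peptide remains negative throughout, report no detectable interaction with carbonmonoxyhaemoglobin at the concentrations and temperatures tested.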